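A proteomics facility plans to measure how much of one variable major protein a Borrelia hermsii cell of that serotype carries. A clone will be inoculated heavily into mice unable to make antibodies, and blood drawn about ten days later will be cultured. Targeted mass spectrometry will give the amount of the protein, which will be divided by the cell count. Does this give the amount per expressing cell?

Let N be the cell count, q the amount per expressing cell, and f the fraction expressing a different variable major protein. Peptides unique to the founder's protein measure a total of Nq(1 − f). Dividing by N gives q(1 − f), which underestimates q unless f is negligible.

The choice of host does not make f zero, because gene conversion switches the expressed gene without antibody. A late culture after a heavy dose should be presumed mixed.

To reduce f, we need to see where it rises. One hunch is that the switches happen in the animal, though they could have come in with the stock or cropped up in the tube. Therefore, sample the inoculum, day-3 blood and day-10 blood, each before and after culture. Amplify and sequence the expression locus, looking for overlaid peaks, and use a known blend to establish the smallest visible f.

If only late samples are mixed, day 3 is where we would place our first bet, given enough cells. Otherwise, try recloning a mixed stock or shortening a culture in which variants emerge. Report q only for preparations whose bound on f fits the error you can accept.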